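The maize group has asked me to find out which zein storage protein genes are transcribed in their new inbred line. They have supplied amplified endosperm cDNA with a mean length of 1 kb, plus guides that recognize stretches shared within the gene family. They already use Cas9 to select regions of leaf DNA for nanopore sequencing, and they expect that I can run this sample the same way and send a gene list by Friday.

A rushed list could call weakly expressed genes absent simply because the flow cell barely sequenced anything. Picomoles of ends are about 3 × micrograms ÷ kilobases, so my 2 µg carries 6 pmol, against 0.2 pmol for 30 kb leaf DNA. Their phosphatase step does nothing to the 3′ hydroxyls. After tailing, those probably attach to the adapter's phosphorylated strand and leave the motor strand unjoined. Such adapters survive washing and can tie up more than half the available pores.

Closing those ends matters most, so it heads my plan.

1. I will combine 2 µg of cDNA, 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer. It gets a full two hours at 37 °C, followed by 20 minutes at 75 °C and a bead purification.
2. I will apply heat-labile phosphatase for 30 minutes at 37 °C and stop it with five minutes at 80 °C.
3. I will cleave with 10 pmol of Cas9-guide complex for 15 minutes at 37 °C.
4. Because Cas9 remains on one cut end, I will add thermolabile protease for 10 minutes at 56 °C, then inactivate for 15 minutes at 70 °C, checking those conditions against my enzyme's instructions. This should multiply yield by about four.
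5. I will dA-tail, ligate adapters, and finish with 0.4× beads and Short Fragment Buffer.

I am extrapolating from limited experience with human repeats on R9.4.1, so maize needs its own checks. Much adapter in the opening 30 minutes would send me back to step 1, whereas vacant pores would suggest too little adapted zein cDNA. Reads should begin at the guide sites and go both ways. I'll also include foreign DNA bearing a target site and count how often it joins maize cDNA before trusting any unusual transcript.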